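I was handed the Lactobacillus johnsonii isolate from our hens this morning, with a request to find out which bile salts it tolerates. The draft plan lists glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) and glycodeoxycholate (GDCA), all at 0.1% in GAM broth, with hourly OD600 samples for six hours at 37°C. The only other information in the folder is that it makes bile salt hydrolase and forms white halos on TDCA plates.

The line I need to change is GDCA. At 0.1%, it can gradually solidify a GAM culture, so looking normal at setup proves nothing. Once the culture thickens, I can't draw a representative sample or know the size or direction of the error. Neither a blank nor a colony count would save it.

First, I'll make GDCA up at 0.05%, which should allow the whole time course. GCA, TCA and TDCA stay at 0.1%. TDCA shares GDCA's core but remains usable, and precipitate after days on agar doesn't mean it will spoil a few hours in broth. Since unequal doses confound a toxicity ranking, I'll also run all four at about 1 mM.

Second, I'll pilot everything for six hours, with and without cells, tilting and pipetting hourly. The gelling is poorly documented and its cause is unsettled, so I need to check our isolate and our batch of GAM. If sterile tubes gel, I'll suspect the medium. If only inoculated ones do, I'll suspect acidification or bile salt hydrolysis.

Third, any condition that thickens gets a lower concentration and another pilot, and its readings are thrown out. Should the group need an answer at 0.1% GDCA or above, I'll move to MRS agar with about 0.1–0.75%, incubate anaerobically for five days, and record the lowest concentration that prevents growth.

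Fourth, I'll run the assay at 37°C with a bile-free control and matching blanks. For each hour, I'll calculate 100 × (treated OD600 − its blank) / (control OD600 − its blank).

Finally, I'll label that result relative turbidity and put the concentration beside every curve. A falling percentage could just mean that the control is growing faster, so before I say that any salt kills this isolate, I'll need colony counts from cultures that stayed fluid.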